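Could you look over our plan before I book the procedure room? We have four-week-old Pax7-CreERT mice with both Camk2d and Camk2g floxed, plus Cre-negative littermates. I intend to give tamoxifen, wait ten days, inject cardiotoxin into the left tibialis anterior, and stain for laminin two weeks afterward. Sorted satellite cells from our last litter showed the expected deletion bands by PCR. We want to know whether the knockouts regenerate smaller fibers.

Book the room for two injuries, and take your measurement after the second. Resting satellite cells can hold CaMKII protein for three months or more after the genes are deleted, and the surrounding fibers keep making their own. At ten days, your knockouts could repair normally on protein they already have. The first injury should clear that supply by making the cells divide and build new fibers.

Add a Cre-only group and handle all groups alike. Start tamoxifen now, with six daily doses followed by weekly doses until week 8. Injure the left tibialis anterior at that point, then leave it for eight weeks.

At week 16, take a separate cohort and grow myoblasts from the regenerated muscle. Run a CaMKII western beside control cells. This blot decides whether you proceed, because deletion bands cannot show that protein is gone. Residual signal should send you looking for fibroblast contamination or cells that escaped recombination. Differentiate some myoblasts too, and tally nuclei in each myotube. Deficient cells manage two or three nuclei but seldom form large myotubes, which an overall fusion index may miss.

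Reserve some week 16 muscles for fiber sizing and Pax7 counts, so you know of any deficit left by the first repair. Once the blot is clear, inject the same muscle in the remaining animals, harvest after 14 days, and measure entire laminin-stained sections.

Allow six to eight mice per group for that harvest, as the reduction may be only a tenth or so. That expectation rests on limited evidence from female gastrocnemius, and your muscle may differ. Persistence is itself a preliminary finding, which you can check by blotting freshly sorted cells after tamoxifen.

Finally, smaller fibers would not prove a self-renewal defect. The rebuilt fibers are also mutant, and CaMKII probably acts in the growing myotube.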